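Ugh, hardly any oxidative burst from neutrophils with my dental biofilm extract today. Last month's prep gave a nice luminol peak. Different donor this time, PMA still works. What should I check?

My first bet is the donor, with a weaker extract close behind, since you changed both. PMA bypasses surface receptors, so it shows that the oxidase and detection work, but not that these cells can respond to your extract.

The quickest test is to run old and new extracts side by side at three or four doses on the same cells, ideally from both donors. Include buffer, PMA and about 1 µM fMLP as a receptor-dependent control. If only the old extract works, it's the prep. If both fail only on the new donor, it's the cells.

1. Check donor responsiveness and priming. Truly resting neutrophils can respond weakly to bacterial products, and last month's may have been primed by the donor's condition or the isolation. Try TNF-α at 10 ng/mL for 15 to 30 minutes at 37 °C, with a TNF-only control. Use cells within a few hours, and suspect handling if they clump or have a high baseline.

2. Check the extract's strength. Biofilm mass, age and species composition all vary, so compare protein content and look for changes in sonication, spinning or filtration. Removing particles can remove much of the stimulus.

3. Check serum and buffer. Responses to bacterial particles depend heavily on opsonization, so omitted or heat-inactivated serum could explain this if you used active serum before. Keep to one pooled lot, and confirm that the buffer contains calcium and magnesium.

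4. Check for inhibition. Biofilm extracts can contain catalase, scavengers or leukotoxins. Add extract to PMA wells, and if the signal drops, check viability to distinguish killing from interference. A better response at lower doses also points to inhibition.

If the old extract is gone, test the new one on the original donor, with opsonized zymosan as another control. Read immediately and for at least an hour, since soluble stimuli can peak within a couple of minutes. Once a prep works, freeze single-use aliquots at −80 °C as your reference for every donor.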